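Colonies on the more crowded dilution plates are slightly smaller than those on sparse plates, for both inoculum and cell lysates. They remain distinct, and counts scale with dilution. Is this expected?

Yes, this is expected. Neighbouring colonies compete for nutrients and accumulate waste products, so they stay smaller on crowded plates. Seeing the same thing in the inoculum and the lysates points to an ordinary plating effect, and counts that scale with dilution show that crowding is not costing you an appreciable number of colonies.

Carry on counting plates in your usual range, typically 30 to 300 colonies on a standard 90 mm plate, and keep the incubation time consistent. If two dilutions are countable, add their colonies together and divide by the total volume of original sample plated. There is no need to incubate crowded plates longer to bring the size up, as that mainly encourages colonies to merge.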